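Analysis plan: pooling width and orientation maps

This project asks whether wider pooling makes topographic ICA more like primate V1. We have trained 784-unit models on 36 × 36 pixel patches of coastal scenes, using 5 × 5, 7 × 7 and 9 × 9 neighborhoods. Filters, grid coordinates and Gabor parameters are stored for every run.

The primary outcome will be orientation clustering among fitted receptive-field centers. Grid maps will serve only for comparison, because without global retinotopy, larger grid domains may still overlap and cancel in the image.

After excluding fits whose mean absolute error exceeds 12.5% of the filter's range, we will plot unsmoothed orientations at their centers. We will divide units into four, five and six equal orientation ranges. For each class of M units, we will use B ≈ M equal spatial bins and compute D = Σ p log(pB) over the nonzero bin fractions p. Percentiles will come from 10,000 uniform samples of M points in the same area.

Typical values will indicate no detectable domains, and the lowest 5% will indicate unusually even spreading. Both will count against primate-like organization. High values must also exceed those from orientation shuffles at fixed centers. Synthetic domains with matched unit count, field size and realistic scatter will establish sensitivity.

We expect scrambling at every width. Only runs retaining domains in visual space will proceed to pinwheel and spacing measurements.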